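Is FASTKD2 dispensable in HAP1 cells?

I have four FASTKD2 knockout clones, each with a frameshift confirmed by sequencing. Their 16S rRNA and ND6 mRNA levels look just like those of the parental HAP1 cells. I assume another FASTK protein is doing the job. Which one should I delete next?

Wild-type HAP1 cells can have no detectable FASTKD2, so your frameshifts may have removed nothing. Findings vary between labs, so test your own parent before deleting anything else. Assay all six FASTK members by RT-PCR and immunoblot, including enriched mitochondria, beside a positive control such as 143B for FASTKD2.

If FASTKD2 is missing, move to an expressing line. Agreement among four clones cannot help, since they share one parent. If it is present, blot the family in your clones too, because a knockout can push a relative's level up or down.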